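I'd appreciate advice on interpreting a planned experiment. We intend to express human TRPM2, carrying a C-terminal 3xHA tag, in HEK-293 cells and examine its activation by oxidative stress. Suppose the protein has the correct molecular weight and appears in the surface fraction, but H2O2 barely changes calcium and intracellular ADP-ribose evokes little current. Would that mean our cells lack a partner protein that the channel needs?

That pattern is what this construct ordinarily gives, so it would not be evidence for a missing partner. Three HA repeats at the C-terminus almost silence human TRPM2's peroxide response, with the two extra copies mainly responsible. The tag is the likely explanation for the weak currents as well. Correct size and surface delivery establish only that the protein was made and transported.

First, move the stop codon to immediately after the first HA copy. Expect this to restore much of the peroxide response and give robust currents at 0.2 mM ADP-ribose.

Next, transfect the original, shortened and untagged constructs side by side, including mock cells. Measure Fura-2 responses to 10 mM H2O2, then current densities with ADP-ribose and pipette calcium held equal. This will settle the tag's role in the small currents and show how closely one copy approaches wild type.

Finally, check that the shortened tag is detectable, trying blot optimization or a heavier load if necessary. Set the partner search aside and continue with the single-HA channel once it is validated.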